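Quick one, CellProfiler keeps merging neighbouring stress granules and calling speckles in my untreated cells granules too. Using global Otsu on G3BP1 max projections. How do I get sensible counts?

Otsu is probably behind the false positives, because it finds a threshold even when there are no granules. I'd enhance the spots and set a threshold floor, then tackle declumping.

1. Run EnhanceOrSuppressFeatures with Speckles to remove diffuse G3BP1 signal. Set the feature size near your largest granule diameter.
2. Mask the result to the cytoplasm.
3. In IdentifyPrimaryObjects, set the lower threshold bound just above the enhanced speckle intensity in untreated cells. A manual threshold also works with consistent staining. If brightness varies, try Robust Background, keeping the floor.
4. Discard objects outside roughly 0.5 to 5 µm in diameter, converted to pixels.
5. Choose Intensity for both declumping and dividing lines. Turn off automatic smoothing and maxima spacing, and start at 1 to 2 pixels and 3 to 5 pixels respectively. Increase these if single granules split.
6. Use RelateObjects for counts per cell, with three or more granules as a starting definition of positive.

Tune on several treated and untreated fields in Test Mode, then keep the settings identical across conditions.

If merging persists, inspect the raw stacks. Saturation erases the dip between neighbours, so it needs a shorter exposure. Granules that overlap only in projection need a single plane or 3D segmentation. Export total granule area per cell too, since merging barely affects it.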